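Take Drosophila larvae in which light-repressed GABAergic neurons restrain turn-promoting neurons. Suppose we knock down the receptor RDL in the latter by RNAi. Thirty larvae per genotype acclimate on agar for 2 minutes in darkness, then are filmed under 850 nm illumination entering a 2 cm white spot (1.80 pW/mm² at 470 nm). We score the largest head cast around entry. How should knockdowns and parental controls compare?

Let's follow the signal from the spot to the scored angle. Larvae are essentially blind to 850 nm, so the white spot supplies the cue. It is dim at the stated wavelength, so we expect it to reduce the GABAergic neurons' activity only partly. In controls, the remaining GABA acts through RDL and limits the turn.

Next we reduce RDL. Less of that remaining inhibition reaches the turn-promoting neurons, so they respond more strongly. Could we instead lose the response because there is no inhibition left for light to lift? That would require nearly complete receptor loss, with little other drive to these cells. RNAi usually leaves some receptor. Conversely, light that completely silenced the GABAergic neurons could make the genotypes converge, but this stimulus is unlikely to do so.

Finally, neural activity becomes a bend, and we keep only the largest one around entry. That discards its cause, so enlarged spontaneous casts could count. To explain the whole difference, they would need to fall within that brief window often and rival the evoked casts. Some contribution is plausible, but it would push in the same direction and reflect the same loss of restraint. We can measure it using sham boundary crossings in the dark footage before claiming greater light sensitivity specifically.

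We should therefore expect larger maximum head casts in the knockdowns than in either parental control, with the two controls similar to each other, consistent with RDL normally restraining these neurons.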